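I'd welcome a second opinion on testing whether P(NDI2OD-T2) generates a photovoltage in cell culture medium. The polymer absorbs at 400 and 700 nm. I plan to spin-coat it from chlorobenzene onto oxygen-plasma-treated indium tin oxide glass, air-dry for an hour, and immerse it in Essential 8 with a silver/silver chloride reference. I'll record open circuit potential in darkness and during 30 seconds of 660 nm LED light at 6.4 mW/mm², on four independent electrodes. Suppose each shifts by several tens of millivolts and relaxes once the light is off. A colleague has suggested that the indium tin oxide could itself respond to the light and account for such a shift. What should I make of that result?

I'll follow the light first. A 660 nm photon carries about 1.9 eV and falls within the polymer's long-wavelength absorption band. Whatever passes through reaches the indium tin oxide, whose optical gap is roughly 3.5 to 4 eV, far too wide for this light to bridge. Defect states can absorb a little, but the oxide is so heavily doped that those few extra carriers should barely move its potential. To explain tens of millivolts, that weak response would have to rival the response of a strongly absorbing semiconductor film, which I find unlikely.

Some absorbed energy becomes heat. I estimate roughly a few degrees at the film over 30 seconds, and electrode potentials typically shift by about a millivolt per degree or less. That could add a small, slow component, but it falls well short of the signal. Stray light could also reach the medium or reference, but riboflavin and silver chloride respond mainly to blue and ultraviolet light, so I expect little from either.

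That leaves excitation in the polymer, followed by charge separation or transfer at its interfaces. At open circuit, the charge accumulates and shifts the potential, then recombines or leaks away in darkness, matching the relaxation described.

I would read the result as a real polymer-dependent photovoltage in Essential 8. A bare, plasma-treated electrode would be an easy way to satisfy your colleague, and I expect it to shift very little. The measurement would not by itself distinguish capacitive charging from photoelectrochemical reactions.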